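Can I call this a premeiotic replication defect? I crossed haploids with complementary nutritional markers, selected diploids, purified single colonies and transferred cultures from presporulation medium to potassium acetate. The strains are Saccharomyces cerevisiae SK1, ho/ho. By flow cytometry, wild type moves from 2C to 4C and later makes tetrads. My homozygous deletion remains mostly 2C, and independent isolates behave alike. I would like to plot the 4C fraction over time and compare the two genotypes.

Yes, that comparison is appropriate.

A lingering 2C peak can mislead in fission yeast diploids made from standard h⁺ and h⁻ parents by ade6 complementation. Some of those cells express a single mating type or mate, probably through continued mat1 switching. The remedy there is to use nonswitching H1Δ17 parents and select for a different antibiotic marker linked to each mat1 allele.

You have ho/ho budding yeast, however. It lacks the functional endonuclease that initiates switching, and its MATa/MATα diploids stably carry both mating types and do not mate. You have no reason to rebuild them.

Gate on single cells, locate the 2C and 4C peaks, and plot the 4C fraction at each time for your independent isolates. Confirm that both genotypes start mainly in G1 and that the mutant stays viable. Take a late sample to distinguish delay from arrest, and score nuclear divisions by microscopy. If the difference holds, report impaired premeiotic replication, bearing in mind that DNA content alone cannot separate a failure to enter meiosis from a failure of replication itself.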